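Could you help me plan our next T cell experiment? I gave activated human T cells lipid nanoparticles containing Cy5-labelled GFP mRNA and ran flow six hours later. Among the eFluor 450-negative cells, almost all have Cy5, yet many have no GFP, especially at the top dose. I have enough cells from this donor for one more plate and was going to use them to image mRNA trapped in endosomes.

Use that plate to check for injury first. These particles can leave cells loaded but damaged and barely expressing, and eFluor 450 may miss about half of them. That evidence comes from HeLa, so test your T cells directly.

Back-gate the Cy5-positive, GFP-negative events onto scatter beside untreated cells. Then repeat the dosing and stain unfixed cells with propidium iodide and Annexin V in calcium-containing buffer. If the non-expressers occupy a stain-positive population with low forward scatter, report them as damaged. Pursue endosomal trapping for stain-negative cells in the main population.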